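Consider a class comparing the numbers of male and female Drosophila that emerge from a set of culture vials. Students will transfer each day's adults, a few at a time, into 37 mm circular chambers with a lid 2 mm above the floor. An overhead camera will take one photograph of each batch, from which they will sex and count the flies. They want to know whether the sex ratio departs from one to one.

Chamber height matters when walking is the outcome. In w1118 flies, a 2 mm lid shifts locomotion more in females than in males compared with 3 mm, so sex comparisons of movement call for the taller chamber.

Here the outcome is a count from a photograph. However a fly walks, it remains one male or one female. The low lid also helps by limiting overlaps and keeping the flies in focus. Keep the 2 mm chambers, total each sex, and compare the counts with an even ratio using a binomial test.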